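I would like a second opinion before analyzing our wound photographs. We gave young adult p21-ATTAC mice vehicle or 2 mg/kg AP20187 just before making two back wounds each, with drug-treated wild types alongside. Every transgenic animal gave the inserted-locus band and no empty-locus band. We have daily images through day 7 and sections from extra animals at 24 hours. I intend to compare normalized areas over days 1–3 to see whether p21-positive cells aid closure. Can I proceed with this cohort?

Yes, you can. These experiments tend to miss an effect when the mice carry only one transgene copy, which probably provides too little caspase for a single 2 mg/kg dose. A null in such animals, without proven depletion, calls for a repeat in homozygotes. Your mice have no empty locus, so they are already homozygous and need no further breeding. Your injection also covered the early period, when wound edges begin making p21 from stored mRNA at around 90 minutes.

Run the analysis you intended. Trace the images blind, divide each area by its day 0 value, and average the two wounds so that the mouse is the experimental unit. Compare groups over days 1–3 with a repeated-measures model, and report the difference with its confidence interval. Use the wild types to look for effects of the drug itself.

Not every lab sees the same response, so check yours by staining the sections for p21 protein. Score dermis and epidermis separately, and attribute any delay only to the population that was depleted.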